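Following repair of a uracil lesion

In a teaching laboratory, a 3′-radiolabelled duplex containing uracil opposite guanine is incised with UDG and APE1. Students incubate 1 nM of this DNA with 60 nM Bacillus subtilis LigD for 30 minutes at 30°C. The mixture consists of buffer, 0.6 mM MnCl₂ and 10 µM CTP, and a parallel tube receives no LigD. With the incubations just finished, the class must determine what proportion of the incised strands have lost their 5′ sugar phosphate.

The CTP in this mixture pairs with the guanine exposed in the template, and manganese is available to support its insertion. LigD can therefore close the one-nucleotide gap. Had either ingredient been withheld, the gap would have stayed open and an active preparation could have seemed unable to release deoxyribose phosphate (dRP). That concern does not apply to these tubes, and the routine workup is correct.

Treat both samples on ice with 100 mM freshly dissolved NaBH₄, then separate them by 20% urea-PAGE. Quantify the residual dRP substrate (S) and the 5′-phosphate (P), adenylated (A) and ligated (L) products:

Released fraction = (P + A + L)/(P + A + L + S).

The ligated band matters because ribonucleotide insertion favours sealing, and ligase purified in its adenylated form needs no added ATP. Use the parallel tube to allow for spontaneous dRP loss and for uncut DNA, which migrates near the sealed product. Finally, check for ligation onto retained dRP by alkali treatment. Use a companion dCTP reaction for this check, since an embedded ribonucleotide is itself sensitive to alkali.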